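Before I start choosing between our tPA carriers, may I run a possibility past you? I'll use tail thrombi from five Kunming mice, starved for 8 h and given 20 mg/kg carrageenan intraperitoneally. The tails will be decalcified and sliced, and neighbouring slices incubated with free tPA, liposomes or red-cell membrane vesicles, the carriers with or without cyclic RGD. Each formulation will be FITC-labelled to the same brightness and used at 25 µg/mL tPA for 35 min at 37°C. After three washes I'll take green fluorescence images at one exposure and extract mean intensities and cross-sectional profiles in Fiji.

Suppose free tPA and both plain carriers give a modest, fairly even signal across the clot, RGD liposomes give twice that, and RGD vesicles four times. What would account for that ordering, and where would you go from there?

The likeliest explanation is RGD targeting, and I'd take the RGD vesicles forward. Cyclic RGD binds αIIbβ3 on activated platelets, adding retention beyond tPA's modest fibrin binding. Since the plain carriers match, the vesicles' advantage probably comes from more abundant or more accessible RGD. Could green autofluorescence be contributing? Some, but neighbouring slices at one exposure should share much the same background, so it wouldn't create that ordering, and subtracting it would only enlarge the fold differences. With brightness and dose matched, I'd read this as greater binding. Next I'd confirm specificity by competition with excess free RGD, then compare clot lysis at equal tPA activity against RGD liposomes and free tPA.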